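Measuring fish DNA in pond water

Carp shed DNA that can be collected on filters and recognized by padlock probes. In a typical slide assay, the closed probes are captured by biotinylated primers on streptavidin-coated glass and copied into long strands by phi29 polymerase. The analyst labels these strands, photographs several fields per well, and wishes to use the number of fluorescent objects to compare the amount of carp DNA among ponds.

Counting assumes that one circle produces one visible object. In conventional phi29 buffer this assumption fails, because the strands lie spread over the glass as faint, irregular figures with several intensity peaks. A strict threshold discards real products, while a lenient one can count a single product more than once.

The remedy is to grow the strands in 15% PEG 4000. A 50 µl reaction contains 15 µl of 50% PEG 4000, with final concentrations of 1× phi29 buffer, 0.25 mM dNTPs and 0.2 U/µl polymerase. After two hours at 37 °C in a sealed, humid chamber, the slide is washed and stained. Nearly every captured circle then appears as a single bright, round spot. PEG may help the DNA coil by keeping it off the surface, although this explanation is unproven. Compaction oligonucleotides yield far fewer spots and add nothing alongside PEG.

Because the optimum may differ between slide types, a new surface should be tested at 0, 10, 15 and 20%. Samples above roughly 10 pM need dilution to prevent spots from merging, and absolute target numbers require separate calibration of ligation and capture.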